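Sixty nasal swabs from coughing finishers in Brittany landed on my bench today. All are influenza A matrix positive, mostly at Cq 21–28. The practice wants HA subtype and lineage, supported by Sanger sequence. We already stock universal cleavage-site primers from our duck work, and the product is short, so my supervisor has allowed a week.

I will start by designing four pairs from recent regional alignments, one each for avian-like H1, human-like H1, pandemic H1 and H3. Each will span 180–230 bases across the cleavage site, and I will pool them at 0.2 µM per primer. Our duck-validated pair could lose most of these swabs despite their low Cq, probably because it fits swine HA poorly. With matched pairs, I can hope to sequence most. The evidence is limited, so I will pilot the pool on every lineage before promising a date.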